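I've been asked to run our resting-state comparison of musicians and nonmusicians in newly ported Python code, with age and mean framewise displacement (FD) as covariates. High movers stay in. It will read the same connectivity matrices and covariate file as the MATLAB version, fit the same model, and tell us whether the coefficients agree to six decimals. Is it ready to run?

Different preprocessing defaults would be the obvious worry, but both programs start from finished matrices.

I pause over one average representing a whole time series. Unlike histories can share an average, so adjusting for it can leave groups different. With head motion, spikiness, spectrum and persistence can survive adjustment for mean FD and pass for a connectivity difference. A claim about musicians would need several components of FD features and a test for leftover motion effects.

My question, though, is whether two programs agree. Any motion bias enters both through identical inputs, so it can neither create nor hide a disagreement. I'll run the model as written, keeping mean FD, subtract one set of coefficients from the other, and check the largest discrepancy against our tolerance.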